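When a pass mark depends on a feature that only typical positives have, the atypical ones are reported as absent.

In fly genetics, mutants made by excising a mobile DNA element are often recognized by a deletion at its former site. This misses lines that appear normal there but make no detectable protein, possibly owing to a small change some distance away.

In ultrasound imaging, vessels are traced using echoes from injected bubbles. Retaining a set number of the strongest echoes can remove an entire faint vessel bed from the picture, probably because spurious signals outrank its bubbles.

Neither output gives any hint of what was excluded.

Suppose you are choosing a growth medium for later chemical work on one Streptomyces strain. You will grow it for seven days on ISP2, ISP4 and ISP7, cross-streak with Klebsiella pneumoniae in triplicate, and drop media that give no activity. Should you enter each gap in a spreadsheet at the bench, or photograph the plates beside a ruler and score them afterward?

A gap entry preserves only the expected kind of evidence. Like the fly test, it covers one location, and like the echo limit, it leaves no trace of the remainder. On ISP7, Klebsiella can grow up to Streptomyces while being inhibited farther along. The reason, and the frequency on other media, are unknown. You could thus drop a productive medium.

Use the photographs, because 0 mm alone does not demonstrate inactivity.

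1. Swab the indicator evenly at 0.5 McFarland, as far as the plate allows, and mark both ends.
2. Streak producer-free plates of each medium, of the same age. Require even growth throughout.
3. Photograph entire streaks and compare each with its own control.
4. Measure where impaired and absent growth begin and end, totaling each separately.
5. Repeat distant inhibition with fresh inoculum. Drop a medium as inactive only when its streaks match the controls from end to end.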